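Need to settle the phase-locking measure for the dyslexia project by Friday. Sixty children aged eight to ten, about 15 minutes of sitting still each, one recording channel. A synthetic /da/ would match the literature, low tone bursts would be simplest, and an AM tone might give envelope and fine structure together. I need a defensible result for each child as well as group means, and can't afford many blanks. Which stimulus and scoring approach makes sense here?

I'd use the AM tone, because it tests envelope and fine structure at known frequencies, giving each child an objective result. Try a 430 Hz carrier fully modulated at 93 Hz, which avoids mains harmonics, at 80 dB SPL through a shielded insert. Present 200 ms bursts four times a second in alternating polarity. That gives 2,400 sweeps in ten minutes, leaving time to replace rejects.

Record vertex to earlobe, filtered at 30 to 2,000 Hz, with a silent film playing. Add polarities for the envelope and subtract for fine structure.

Score phase-locking value from equal sweep counts, inverting one polarity's trials for fine structure, and establish detection with a Rayleigh test at p < 0.01. An occasional listener shows a sideband response without a detectable carrier, so count fine structure as present if 430 Hz or either sideband (337 or 523 Hz) passes at 0.01/3, and note which did. Report amplitude and neighbouring-bin noise too, since fidgeting lowers phase locking and could mimic a group difference. Keep nonsignificant values in the group analysis, because dropping them discards your poorest phase lockers.

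Tone bursts are better if only fine structure matters, as their energy is concentrated at one frequency. Choose /da/ if your hypothesis concerns speech or direct replication, accepting more blanks at the higher harmonics.

Before Friday, pilot three or four children if you can, including a clamped-tube run to exclude artefact. If the carrier and sideband responses are all marginal, switch to plain bursts.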